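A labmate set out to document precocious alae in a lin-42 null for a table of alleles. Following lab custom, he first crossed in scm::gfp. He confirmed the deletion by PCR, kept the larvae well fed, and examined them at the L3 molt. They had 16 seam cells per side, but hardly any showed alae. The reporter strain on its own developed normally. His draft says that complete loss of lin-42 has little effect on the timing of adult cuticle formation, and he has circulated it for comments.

The draft credits the allele with a result that probably comes from the marker. Unmarked lin-42 nulls nearly always make some precocious alae, and scm::gfp can all but erase them. Neither of his checks addresses this. The reporter strain has no early alae to begin with, and suppressed mutants keep their 16 seam cells.

He should repeat the scoring with the unmarked parent alongside. Both lines should hatch onto food at low density, with well over 80 eggs each to yield about 20 scorable larvae. After confirming that vulval invagination marks their L3 molt, he should record absent, partial and complete alae by DIC. Fisher's exact test should be applied to the any-alae fraction and separately to the complete-alae fraction.

If the lines differ, the table should give the unmarked value and state which strain supplied the cell counts. An elt-5::his-24::mCherry marker is a promising replacement, though it needs the same comparison. Evidence for this interference extends to only one null allele, so he should test any other marked alleles in his table individually.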